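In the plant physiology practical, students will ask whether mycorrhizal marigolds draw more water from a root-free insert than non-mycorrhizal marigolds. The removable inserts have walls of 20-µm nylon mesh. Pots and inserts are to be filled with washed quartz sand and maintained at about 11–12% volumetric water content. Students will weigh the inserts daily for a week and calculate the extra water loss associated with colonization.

The filling is quartz sand at about 11–12% water content, which passes water freely across this mesh. That makes the ordinary control comparison appropriate. In drying loam, the same mesh restricts flow even when packed on both sides, and extra depletion with fungi may only recover what undivided soil would have supplied. Loam therefore needs calibration with and without mesh, but this practical does not.

1. Keep pots and inserts within the stated moisture range, so that both treatments are measured under the same conditions.
2. Cover the top of each insert, so that evaporation is not counted as uptake.
3. Weigh each insert daily, replace the lost water, and reseat it firmly in the sand. Count each gram lost as one millilitre.
4. Record plant size, because larger plants draw more water.
5. Sum the losses for each pot and subtract the control mean from the mycorrhizal mean. The controls account for water that moves through sand without fungi.

Report this difference and its uncertainty as the extra depletion associated with colonization, with no mesh correction.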